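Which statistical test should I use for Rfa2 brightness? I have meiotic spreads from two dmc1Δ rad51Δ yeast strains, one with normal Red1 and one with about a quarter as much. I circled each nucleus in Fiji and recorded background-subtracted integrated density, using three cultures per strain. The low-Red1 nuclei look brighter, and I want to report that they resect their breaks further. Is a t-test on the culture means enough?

No test makes that total a resection measure. Your circles include any large RPA clumps in DAPI-poor regions. These become commoner with less Red1 and also form in rad50S cells, which cannot resect their breaks.

Stain rad50S versions of both genotypes and use them to define clumps by size and weak DAPI. Report clump frequency separately from chromosomal foci and tracks, keeping clump-bearing nuclei. This correction is unvalidated, so check that rad50S approaches baseline. Then base "further" on a hotspot Southern blot, because longer tracts and extra clumps both brighten nuclei.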